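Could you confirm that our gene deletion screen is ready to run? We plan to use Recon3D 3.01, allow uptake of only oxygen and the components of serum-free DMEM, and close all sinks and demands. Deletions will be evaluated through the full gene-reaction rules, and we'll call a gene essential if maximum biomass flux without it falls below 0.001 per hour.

Isoenzymes are the usual worry in such screens, but your gene-reaction rules already allow for them. I'm more concerned that you are removing supplies the model normally runs with. A default supply can conceal a missing synthesis route, because the solver never has to make what it gets for free.

Here the supply is a triglyceride sink running backwards. It provides Rtotal, Rtotal2 and Rtotal3, the generic acyl groups that biomass phospholipids require. Once it is shut, growth is zero before you delete anything, so every gene will score as essential.

Recon3D 3.01 cannot make these groups from real fatty acids, and needs repairing first. Keep the sinks closed and add a reversible cytosolic reaction that turns one each of stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA into four Rtotal-CoA. Make Rtotal-CoA interconvertible with Rtotal2-CoA and Rtotal3-CoA. Test each donor with a temporary demand, since one blocked donor stops the pool, and avoid the linoleate isomer, which human cells cannot make. Start the deletions once the intact model grows in DMEM and yields no ATP or carbon with all uptake closed.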